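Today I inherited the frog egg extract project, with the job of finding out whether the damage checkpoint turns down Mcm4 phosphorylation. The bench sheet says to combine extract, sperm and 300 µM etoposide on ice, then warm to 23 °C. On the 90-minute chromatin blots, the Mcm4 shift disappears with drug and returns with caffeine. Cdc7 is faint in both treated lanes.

Why doesn't Cdc7 come back? The drug was there during decondensation, when it would trap topoisomerase II and keep the nuclei small. That lowers Cdc7 without any checkpoint, probably through poor import. Normally there is enough Cdc7 to outrun the PP1 phosphatase that the checkpoint recruits, so my missing shift probably needs both changes. I can call the checkpoint necessary, but I cannot call it sufficient.

I need to let nuclei form first, look at them, and add etoposide at around 30 minutes. I'll keep 0- and 15-minute additions for comparison, pair everything with 5 mM caffeine, and take chromatin 40, 60 and 90 minutes after the sperm go in.

I'll need nuclear sizes, independent evidence of checkpoint activation, and blots for topoisomerase II, Cdc7, Mcm4 and PP1. My Mcm4 score will be the upper half of the band as a percentage of its total signal.

Labs don't all see the same thing, so I must check that late addition really restores size and Cdc7 here.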